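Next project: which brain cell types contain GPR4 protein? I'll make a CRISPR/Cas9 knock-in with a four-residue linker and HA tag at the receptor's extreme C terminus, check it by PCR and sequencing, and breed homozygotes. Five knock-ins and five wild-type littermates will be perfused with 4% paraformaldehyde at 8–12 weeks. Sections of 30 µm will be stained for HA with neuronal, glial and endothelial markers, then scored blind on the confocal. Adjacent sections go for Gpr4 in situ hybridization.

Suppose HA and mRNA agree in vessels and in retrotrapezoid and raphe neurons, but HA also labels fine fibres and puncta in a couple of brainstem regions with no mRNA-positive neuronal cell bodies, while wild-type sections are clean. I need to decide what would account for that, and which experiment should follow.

Let's draw a neuron with its cell body in one nucleus and its axon ending in another. Checking a protein stain against in situ hybridization assumes that message and protein sit close together. That works for compact cells such as endothelium, but a projection neuron keeps most of its mRNA in the soma and can send the protein millimetres away. Retrotrapezoid and raphe neurons both project widely within the brainstem, so fibres and puncta without local mRNA-positive somata are what we would expect if they export the receptor.

Could the staining be spurious? Clean wild-type sections argue strongly against antibody cross-reactivity or autofluorescence. Could it be local cells whose mRNA we missed? That is possible for a scarce transcript, but the probe works elsewhere, and our endothelial and glial markers can show whether the profiles are capillaries or glial processes.

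We should also consider the tag, because receptor tails carry sorting signals and wild-type controls can't reveal altered trafficking. To mislead us, a small tag at endogenous expression would have to send the receptor into a compartment it normally avoids. Nothing here suggests that, so it remains a secondary caveat.

The likeliest explanation is GPR4 in the axons and terminals of neurons whose cell bodies lie elsewhere, probably the retrotrapezoid and raphe populations. Next, we should trace those projections in the knock-in, injecting a Cre-dependent axonal or synaptophysin reporter virus into each source with a suitable driver, such as Nmb-Cre for retrotrapezoid neurons and Pet1-Cre for raphe. We would look for HA inside traced axons and boutons, co-staining for VGLUT2 or the serotonin transporter, with MAP2 to distinguish dendrites. Loss of the fibre signal after ablating the source would confirm its origin. Meanwhile, we should score these regions as containing GPR4-positive fibres, without counting their resident neurons as positive.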